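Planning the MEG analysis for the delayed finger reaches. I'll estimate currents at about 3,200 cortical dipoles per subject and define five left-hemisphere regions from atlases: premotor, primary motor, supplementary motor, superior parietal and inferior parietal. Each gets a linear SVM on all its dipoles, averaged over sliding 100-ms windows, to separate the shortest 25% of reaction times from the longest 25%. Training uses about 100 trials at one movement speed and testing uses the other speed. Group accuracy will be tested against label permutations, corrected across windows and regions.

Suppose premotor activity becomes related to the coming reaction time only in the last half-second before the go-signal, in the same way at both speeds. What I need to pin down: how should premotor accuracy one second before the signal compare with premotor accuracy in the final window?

Consider what the premotor population is doing as a trial unfolds. One second before the go-signal, it may be busy representing the instruction and holding back the movement, but by assumption its state is the same on trials that will end quickly and slowly. The classifier has nothing there to separate. During the last half-second, the population enters a state related to the coming response. It is still in that state during the final window, because MEG registers the currents essentially as they flow. Since the relationship is the same at both speeds, a boundary learned at one should transfer to the other.

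One concern is that the later state could be smeared backwards. A 100-ms average centred at one second before the signal ends about 450 ms before the relationship begins, so the window cannot bridge the gap. Aggressive two-directional high-pass filtering could, but none is specified, and ordinary low-pass smoothing spreads activity over only tens of milliseconds.

Another is that premotor estimates include some activity from neighbouring cortex. This limits anatomical precision, but raising early accuracy would require another source that already predicts reaction time at both speeds, and nothing in the supposition provides one. Having hundreds of dipoles and only about 100 training trials does not create such a signal either. Overfitting weakens real decoding, but leaves uninformative, independent test trials at chance on average.

Premotor accuracy should therefore be near 50% one second before the signal and higher in the final window, with the rise beginning at about 500 ms before the signal. How high it climbs, and whether it survives correction, depends on the strength of the relationship. The increase is best tested directly with a paired comparison of the two windows across subjects.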